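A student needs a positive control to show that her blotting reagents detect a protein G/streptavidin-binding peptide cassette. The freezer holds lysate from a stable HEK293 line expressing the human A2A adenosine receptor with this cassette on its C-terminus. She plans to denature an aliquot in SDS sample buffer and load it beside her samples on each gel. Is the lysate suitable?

**1. When does this construct mislead?**
It misleads when signalling matters. In stable HEK293 cells it binds antagonist tightly and achieves a comparable peak cAMP response, but needs some 20 to 30 times more agonist than its N-terminally tagged counterpart. Signalling work therefore calls for the N-terminal version.

**2. Does that affect her control?**
It does not. Her protein is denatured and only has to present a detectable tag, so agonist potency is irrelevant.

**3. What should she do?**
She needs neither recloning nor agonist curves, and should load the lysate as planned.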